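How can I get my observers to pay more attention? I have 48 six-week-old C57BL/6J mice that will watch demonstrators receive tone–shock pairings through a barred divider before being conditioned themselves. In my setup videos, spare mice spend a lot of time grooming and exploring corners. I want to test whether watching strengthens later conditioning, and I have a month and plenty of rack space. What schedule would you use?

Most people would first cage the observers singly for a day to sharpen their social interest. However, C57BL/6J observers isolated from 24 hours before watching go on to freeze less, chiefly during their own conditioning. Observation can roughly double that freezing, and isolation puts part of the gain at risk. Keeping cagemates together is therefore your priority.

1. House observers in stable groups of about four for two to four weeks, apart from demonstrators. Use compatible same-sex groups, since yours will be adults.
2. Transfer each whole group to a clean cage 24 hours before starting.
3. Prime each observer with five minutes in the conditioning chamber and one unsignaled, two-second, 0.5 mA shock.
4. Let it watch two demonstrators receive ten pairings, one every 120 seconds, with the shock ending a 30-second tone. Leave waiting cagemates outside the room, because distress calls alone can teach them.
5. Put it back with its usual cagemates overnight, and repeat the observation the next day.
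6. Afterward, hold it alone in a clean cage for only about 15 minutes, then give five tone-only trials and five pairings.

Percent freezing is 100 × seconds immobile ÷ seconds scored. Score 30 seconds on tone-only trials and the 28 preshock seconds on pairings. Trials 1–6 measure socially acquired fear, because trial 6 is scored before its shock, and trials 7–10 measure direct acquisition.

Compare against identically housed and primed controls whose demonstrators get only tones. Add an unpaired group to detect nonassociative freezing, and pilot the shock level to avoid a ceiling.

The housing evidence is limited and comes from young mice in mixed-sex, mixed-strain cages, so your adult groups are an extrapolation. The mechanism is unknown, and isolation might impair conditioning generally. You can check by crossing housing with observation and testing the interaction. Pilot any other strain first, as BALB/cJ mice appear to show little socially acquired freezing and no housing effect.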